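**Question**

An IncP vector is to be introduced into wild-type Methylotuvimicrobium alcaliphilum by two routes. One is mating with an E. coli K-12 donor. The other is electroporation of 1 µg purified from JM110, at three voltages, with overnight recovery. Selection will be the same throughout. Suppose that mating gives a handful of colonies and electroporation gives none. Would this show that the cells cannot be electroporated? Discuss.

**Model answer**

Every pulse uses one source of DNA, so anything wrong with that source is shared by the entire series. Bacteria can reject a plasmid according to how its former host methylated it, probably by cleaving it after entry. Successful delivery then looks just like failed delivery, whatever the instrument settings.

JM110 lacks Dam and Dcm. Although such DNA helps in many bacteria, it can eliminate transformation in this one. The zero would therefore say nothing about the pulses, and accepting it would commit the laboratory to matings that take four to five weeks.

The vector should be remade in Dam⁺ Dcm⁺ E. coli, such as DH10B, which is the appropriate source for electroporating M. alcaliphilum. A host with Dam alone is no substitute. Only then should the voltages be compared, with a no-DNA control and PCR confirmation.

The scarce mating colonies suggest a separate obstacle, since the wild type's native plasmid may compete with IncP vectors by either route. If yields stay low, a cured recipient is worth trying. Curing can improve conjugation roughly a hundredfold, although a gain in electroporation is only inferred.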